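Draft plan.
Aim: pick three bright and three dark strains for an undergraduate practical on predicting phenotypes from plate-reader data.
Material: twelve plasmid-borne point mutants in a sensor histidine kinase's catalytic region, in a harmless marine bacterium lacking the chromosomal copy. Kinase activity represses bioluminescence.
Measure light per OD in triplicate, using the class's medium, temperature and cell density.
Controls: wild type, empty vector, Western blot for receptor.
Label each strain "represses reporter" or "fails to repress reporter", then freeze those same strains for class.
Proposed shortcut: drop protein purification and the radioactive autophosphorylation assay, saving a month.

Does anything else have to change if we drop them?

Purification and radiolabelled ATP would tell you whether each isolated protein can phosphorylate itself. A mutant could fail to repress because it cannot do that, because it cannot pass the phosphate on, or because its phosphatase activity dominates, and light output will not separate those. Your labels, however, say only whether the reporter is repressed, and that is what the plate reader measures. Neither dropped step supplies anything needed to grow or choose the strains.

The plasmid does more than carry the mutation, since it can alter receptor dosage and burden the cells. Your wild-type and empty-vector controls show the repressed and unrepressed levels in that setting, and with the chromosomal copy gone, no native receptor can mask a defect. A substitution might also destabilise the protein, but the Western will show that, and a strain that is bright for lack of receptor still fails to repress.

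The medium and growth conditions affect light too, because luciferase needs oxygen and reducing power, and luminescence in marine bacteria often depends on cell density. Those would be real concerns if you selected strains under one set of conditions and taught under another. You are matching medium, temperature and density, and dividing by OD accounts for modest differences in biomass. A sick strain could look dark without truly repressing, but serious growth trouble would be apparent as you grew it to the class density, and an assay on purified protein would not settle that question anyway.

Freezing in cryoprotectant should preserve these phenotypes after regrowth, and students will receive the very strains you measured, so nothing is being extrapolated to a different construct or host. The twelve might not include three of each kind, but the triplicate readings will show that directly, and a month of biochemistry would not create more.

Nothing else has to change. Drop the purification and the radioactive assay, choose the three clearest bright and three clearest dark strains, and freeze them under the labels you have proposed.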